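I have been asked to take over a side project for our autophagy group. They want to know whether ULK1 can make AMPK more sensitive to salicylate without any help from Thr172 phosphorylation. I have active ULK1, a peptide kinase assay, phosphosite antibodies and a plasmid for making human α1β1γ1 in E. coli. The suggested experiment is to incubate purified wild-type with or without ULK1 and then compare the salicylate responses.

My first concern is how much room ULK1 would have to change anything. The relevant site is β1-Ser108, whose phosphate steadies the pocket where salicylate binds. Bacterial wild-type has already put phosphate on something like 60% of those sites, so my negative control would be more than halfway to the treated state.

Kinase-dead α1-D141A would clear that background, but it could not report activation. A phosphatase would work, although I would then have to remove it. The convenient choice is α1-C176S. Swapping this activation-loop cysteine for serine leaves Ser108 without detectable phosphate after bacterial expression, while preserving an enzyme that can be activated and allosterically regulated.

I will mutate the cysteine two positions after conventional Thr172 and express the complex with no upstream kinase. Support for this trick is still slim, so I will blot it beside an equal load of untreated wild-type, with CaMKK2-treated wild-type as the positive control. I want matching total α1 and β1, no pThr172 in either untreated sample, and pSer108 missing from the mutant.

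Next I need proof that it works. Salicylate alone would be a poor test, since a weak response is what I expect. I will look for synergy between A-769662 and AMP, and for responses to each separately in an aliquot treated with CaMKK2.

For the experiment itself, I will incubate fresh mutant with MgATP, with and without ULK1, starting at 30 minutes. Once I have verified that pSer108 appears and pThr172 does not, I will assay each sample with and without 10 mM salicylate. The comparison is fold activation, meaning the rate with salicylate divided by the rate without it.

ULK1 modifies other AMPK sites too, so I will run C176S carrying β1-S108A in parallel. Any gain that depends on Ser108 should disappear there. I will keep my conclusions to β1, since ULK1 is not known to modify this site in β2.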